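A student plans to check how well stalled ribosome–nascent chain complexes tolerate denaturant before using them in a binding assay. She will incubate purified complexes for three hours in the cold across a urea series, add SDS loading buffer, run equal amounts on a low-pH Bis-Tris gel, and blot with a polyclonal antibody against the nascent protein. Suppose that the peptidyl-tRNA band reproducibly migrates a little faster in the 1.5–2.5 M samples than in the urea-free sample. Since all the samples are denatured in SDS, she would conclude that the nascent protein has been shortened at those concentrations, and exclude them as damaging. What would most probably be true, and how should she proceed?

What is actually in that band? It is the nascent protein joined to about 25 kDa of tRNA. SDS removes most folding differences, but shortening either partner could speed migration. The antibody shows only that some of the protein is present.

Could the ester bond have broken? That would remove the whole tRNA and give a large jump to free protein. Cold incubation and a low-pH gel also protect that bond. Could urea have modified the protein? Carbamylation should be slight after three cold hours. Carried-over urea is uncharged and seems unlikely to give a consistent small shift.

So which partner is easier to cut? Ten nucleotides weigh about 3 kDa, as much as nearly thirty amino acids. A modest loss of RNA could therefore explain the shift. The protein's C terminus is attached to the tRNA and buried in the tunnel, so a protease would have to trim its exposed end. That is possible if urea unfolds it. But molar urea also loosens ribosomes and exposes RNA that was protected. Ribosome preparations often carry traces of ribonuclease, and many such enzymes tolerate 2 M urea. If these are E. coli ribosomes, RNase I is a particular suspect, since it stays latent while bound and becomes active on disruption. Three hours gives even a slow enzyme time to work.

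I think the tRNA has most probably been clipped while the nascent protein remains full length, though the shift alone cannot prove it. She should digest aliquots of the urea-free and shifted samples completely with RNase A, then blot them side by side. If the released proteins comigrate, the difference lay in the RNA. If the shift persists, proteolysis becomes likely. Intact protein does not guarantee an intact complex, so she should also check that it still pellets with ribosomes through sucrose at those urea concentrations. She should base any exclusion on those two results.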